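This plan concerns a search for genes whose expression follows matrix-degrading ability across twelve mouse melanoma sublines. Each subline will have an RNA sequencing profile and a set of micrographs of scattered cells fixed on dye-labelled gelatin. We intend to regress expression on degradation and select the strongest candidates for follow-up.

Digestion leaves dark spots, which can lie beneath cells or in open gelatin. In one mouse melanoma line, the latter can vary far more, so a single score could obscure relevant genes. We will calculate underlying spots ÷ degrading cells and outside spots ÷ cell-free area, checking the second against gelatin incubated without cells. Outside spots could reflect vesicle-borne protease or cell travel, so calling any candidate a secretion gene must await tracking on that gelatin and conditioned-medium assays. Wherever outside spots exceed the blank, we will run two separate regressions.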